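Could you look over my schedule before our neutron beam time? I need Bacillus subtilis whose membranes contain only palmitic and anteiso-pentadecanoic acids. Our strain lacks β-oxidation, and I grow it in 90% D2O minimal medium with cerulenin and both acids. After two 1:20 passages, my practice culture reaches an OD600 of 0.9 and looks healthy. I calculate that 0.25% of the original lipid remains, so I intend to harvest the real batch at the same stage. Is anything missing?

Your 0.25% is calculated, and it assumes that synthesis stopped instantly and completely. Native chains can persist much longer, even in healthy cultures. Schedule five to eight 1:20 passages for clearance and adaptation. That range rests on limited evidence, so analyze fatty acid methyl esters by GC/MS at every passage. Harvest once iso-branched chains and anteiso-17:0 are undetectable or below your tolerance. Alongside each passage, inoculate medium containing cerulenin but no fatty acids. Growth there means the block has failed, although a clear flask cannot exclude slow synthesis.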